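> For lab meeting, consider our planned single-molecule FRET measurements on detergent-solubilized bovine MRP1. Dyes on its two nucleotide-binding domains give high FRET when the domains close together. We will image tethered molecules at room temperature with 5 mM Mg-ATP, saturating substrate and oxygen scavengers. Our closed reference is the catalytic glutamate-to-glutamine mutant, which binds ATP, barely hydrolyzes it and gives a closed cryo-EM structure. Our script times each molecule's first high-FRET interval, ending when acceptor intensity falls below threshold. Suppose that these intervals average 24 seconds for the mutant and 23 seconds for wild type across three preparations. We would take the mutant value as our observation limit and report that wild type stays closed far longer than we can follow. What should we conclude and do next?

A high-FRET interval ends when the domains open or a dye goes dark, and an acceptor threshold counts both. The observed rate is therefore the sum of the opening and dye-loss rates. If the mutant never opens, wild-type opening is 1/23 minus 1/24 per second, implying a closed lifetime near nine minutes. That figure is very imprecise, but the larger issue is whether the mutant really stays shut.

Blocking hydrolysis does not block reopening with ATP intact. Nor does a closed structure supply a lifetime: a molecule that closes for 30 seconds and opens for two is closed 94 percent of the time. With 5 mM ATP and saturating substrate, prompt reclosure is plausible, and a script that stops at the first interval would never see it.

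Two quite different cases thus fit. Dyes could last 24 seconds while both proteins stay closed for minutes. Alternatively, dyes could last 120 seconds while both proteins open after about 30, also giving 24. Oxygen scavengers make such dye survival credible. Matching means might seem to favor bleaching, but they could also arise if slow domain separation limits both proteins at similar rates.

ATP depletion is no explanation, because sparse tethered molecules cannot dent a millimolar pool. Chance variation between preparations could explain the one-second gap, but more replicates would not reveal what ends the intervals.

The traces can help. Opening should raise the donor signal, leave a working acceptor and often be followed by renewed high FRET. Acceptor bleaching also raises the donor, but is permanent, while blinking can mimic a return. Direct excitation of the acceptor separates both from real opening.

The proposed conclusion is clearly unsupported, although which process dominates remains open. The mutant value should not be adopted as the observation limit. Both proteins should be recorded with alternating donor and acceptor excitation, and whole traces scored, counting openings only while both dyes are active and treating dye loss as censoring. Repeated cycling would establish a measurable closed lifetime of tens of seconds; only intervals ending overwhelmingly in dye loss would justify the planned claim.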